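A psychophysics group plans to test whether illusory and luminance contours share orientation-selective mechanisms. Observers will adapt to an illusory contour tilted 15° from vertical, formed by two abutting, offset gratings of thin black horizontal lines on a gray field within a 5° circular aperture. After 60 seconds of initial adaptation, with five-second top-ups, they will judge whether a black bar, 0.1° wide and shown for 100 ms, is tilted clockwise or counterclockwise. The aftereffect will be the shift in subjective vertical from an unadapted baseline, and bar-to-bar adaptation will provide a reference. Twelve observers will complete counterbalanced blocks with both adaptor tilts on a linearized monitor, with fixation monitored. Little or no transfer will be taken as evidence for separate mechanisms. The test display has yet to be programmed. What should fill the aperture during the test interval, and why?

A black bar on plain gray seems the natural test, since that is how a tilt aftereffect is usually measured. Consider, though, what a null result would have to mean. The group wants it to show that the bar uses neurons the illusory contour never adapted. That follows only if the test would reveal modest adaptation in shared neurons.

Here the two stimuli differ in more than contour type. The illusory contour is a relatively weak orientation signal embedded in a field of lines, whereas the isolated bar is strong and has no competition. Tilt aftereffects tend to shrink when the test is stronger than the adaptor. Removing the lines also changes the surrounding input to the neurons being probed and adds a large transient just as the bar appears. Shared mechanisms could therefore yield little transfer. The bar-to-bar reference does not settle this, because a strong adaptor can shift a test that a weak one barely moves.

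Could keeping the lines introduce a bias of its own? Horizontal lines are symmetric about vertical, so they should favor neither response, and any constant bias cancels when the two adaptor tilts are compared. Keeping the offset gratings would be a real problem, however, because their boundary would put an illusory contour into the test. Continuous lines avoid this. They might help observers judge the bar against a right angle, but that cue would also be available in the reference condition, where its effect on sensitivity would show.

The aperture should therefore contain continuous horizontal lines, matching the inducers in width, spacing and contrast, with the bar drawn over them. Use that same background for the baseline, every test and the bar adaptor, so that the conditions differ mainly in what defines the adapting contour. As one precaution, pilot the bar's contrast and lower it until its orientation is about as discriminable as that of the illusory contour, since the lines alone may not equate them.

We can be fairly confident that this is a fairer test, though it does not guarantee transfer. Little transfer under these conditions, alongside a clear bar-to-bar aftereffect, would be much better evidence for separate mechanisms.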